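An inhibitor that alters two linked processes gives one result, easily attributed to its advertised target alone. Neuroscientists meet this when blocking N-type calcium channels in dendrites. Coupled potassium channels lose their trigger, the electrical spike lengthens, and calcium entry rises when it was expected to fall.

Lake ecologists meet it with BES, an inhibitor of methane-making archaea. In oxygenated water it can also promote methane release, perhaps from photosynthetic bacteria, so an unchanged rate might conceal real inhibition.

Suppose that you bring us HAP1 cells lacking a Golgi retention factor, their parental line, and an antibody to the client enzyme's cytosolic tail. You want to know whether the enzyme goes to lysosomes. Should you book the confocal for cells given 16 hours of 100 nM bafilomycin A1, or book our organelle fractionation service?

The imaging route also hangs on one drug with two effects that the readout cannot separate. Bafilomycin halts digestion but also neutralizes the Golgi, where the rescued enzyme can accumulate, probably because export stalls. As with the dendrite, the answer can come out backwards: you could reject lysosomes although the enzyme normally goes there.

We recommend fractionation without bafilomycin, since location after long treatment is unreliable evidence of destination. Feed both lines dextran-coated magnetite for 24 hours, chase for 24, homogenize without detergent and capture lysosomes magnetically. Check for Golgi contamination, then blot for the enzyme and fragments, which staining can miss. Submit one untreated set and one given E64d, leupeptin and pepstatin A for the final 24 hours, as digestion alone can hide delivery.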